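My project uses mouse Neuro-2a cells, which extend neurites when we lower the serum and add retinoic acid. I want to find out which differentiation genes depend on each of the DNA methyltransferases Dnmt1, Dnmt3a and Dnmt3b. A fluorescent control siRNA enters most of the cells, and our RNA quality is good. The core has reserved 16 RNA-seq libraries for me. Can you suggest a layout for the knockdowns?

The standard layout gives each enzyme four libraries and the control four, which takes for granted that a tumour line still expresses the whole family. Even common chromatin enzymes go missing. Human HepG2 cells have NSD1 mRNA at about 1% of TBP or below, despite published NSD1 phenotypes there. Silencing such a gene will probably return only noise and off-target hits.

That tells us nothing about your three enzymes, so measure them. In two control Neuro-2a datasets, compute 1,000,000 × gene value / protein-coding total and compare with Tbp. Results under roughly 1 deserve suspicion.

Most importantly, run RT-qPCR and westerns on your own culture, before and after differentiation, with known positive cells. Check raw Cts against reactions containing no reverse transcriptase. Even with low RNA, a correctly sized band that knockdown eliminates qualifies a target.

If all three qualify, use equal arms. If two do, sequence control, both singles and the double in quadruplicate, at equal total siRNA. Confirm depletion beforehand, and validate the main hits by rescue or another siRNA.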